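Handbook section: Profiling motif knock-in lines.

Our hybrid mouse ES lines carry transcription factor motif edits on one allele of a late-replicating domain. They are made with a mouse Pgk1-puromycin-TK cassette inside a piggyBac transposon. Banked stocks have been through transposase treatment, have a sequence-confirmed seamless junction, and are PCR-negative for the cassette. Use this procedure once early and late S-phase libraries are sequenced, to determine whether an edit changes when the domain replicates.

1. Confirm that the samples came from banked stocks. A resident mouse PGK marker can advance late replication, so retained markers should use human PGK and a short transcript. These stocks have no cassette left and need no redesign.
2. Obtain each allele's log2(early/late) in 50-kb windows, because pooling alleles dilutes the effect.
3. Take edited minus unedited, then subtract the parental equivalent to remove natural allelic differences.
4. Assign changes exceeding biological replicate variation to the motif edit, since it is the only engineered change remaining.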